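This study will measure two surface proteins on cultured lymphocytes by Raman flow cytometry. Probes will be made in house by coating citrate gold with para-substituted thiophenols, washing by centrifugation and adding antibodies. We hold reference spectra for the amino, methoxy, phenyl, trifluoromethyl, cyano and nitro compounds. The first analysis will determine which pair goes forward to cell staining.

Candidates will be ranked by Hammett σp before spectral separation is scored. Whatever instrument reads them, the probes depend on surface charge until antibody is added. Thiol binding displaces citrate, and electron-withdrawing substituents preserve more of that charge. Selection on spectra or polarity could therefore nominate a probe that aggregates during preparation.

The shortlist will comprise nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), with phenyl (−0.01) in reserve. The donors methoxy (−0.27) and amino (−0.66) will be excluded. We will advance the highest-ranked pair that the cytometer resolves, provisionally nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹.

Because the evidence for this ranking is narrow, each preparation will be assessed after centrifugation and resuspension. It must remain red, show no black sediment and match the peak absorbance of uncoated gold processed in parallel. Ties will go to the reporter whose zeta potential is closest to that control's. A normal size distribution will not suffice, since settled aggregates escape the measurement.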